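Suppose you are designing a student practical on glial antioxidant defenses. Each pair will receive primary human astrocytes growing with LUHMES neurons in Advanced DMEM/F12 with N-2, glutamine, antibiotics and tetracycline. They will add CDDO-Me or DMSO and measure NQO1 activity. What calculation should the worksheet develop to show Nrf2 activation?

The Advanced DMEM/F12 medium matters here: it raises basal astrocyte NQO1, and these co-cultures show roughly no induction in it. Students will calculate fold induction as treated activity divided by vehicle activity, T/V. Every control becomes V/V = 1, which erases the raised baseline. Seeing it requires a second medium.

Before class, give astrocytes alone 10 nM CDDO-Me or 0.1% DMSO for 30 hours in maintenance, class and Neurobasal/B-27 media. Compare both V and T/V. If the class medium loses induction, try Neurobasal/B-27, and confirm differentiation and induction in co-culture before writing the worksheet.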